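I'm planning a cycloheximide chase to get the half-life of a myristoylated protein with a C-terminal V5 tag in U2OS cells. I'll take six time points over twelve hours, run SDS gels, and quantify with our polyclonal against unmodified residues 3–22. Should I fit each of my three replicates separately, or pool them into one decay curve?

Best answer: Either fit assumes that a probe for one short region reports the whole population. If some molecules differ chemically around that region, they can be invisible, and you end up describing the remainder. Flu labs face something similar when primers established on bird strains miss virus-rich pig samples, probably through mismatches, although another viral gene amplifies well.

Your overlooked population could be the myristoylated majority. You'd then be timing the decay of a small unmodified pool, and if that pool is less stable, your half-life would come out too short.

An antiserum like yours can miss nearly all myristoylated protein on a western, although its peptide excludes Gly2. The evidence is limited to one serum, so check first. Blot dilutions of wild type and a Gly2-to-alanine mutant with the serum and anti-V5, confirming modification with tritiated myristate. Unless both give the same serum-to-V5 ratio, quantify the chase with V5. Then fit each replicate separately and report the spread.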